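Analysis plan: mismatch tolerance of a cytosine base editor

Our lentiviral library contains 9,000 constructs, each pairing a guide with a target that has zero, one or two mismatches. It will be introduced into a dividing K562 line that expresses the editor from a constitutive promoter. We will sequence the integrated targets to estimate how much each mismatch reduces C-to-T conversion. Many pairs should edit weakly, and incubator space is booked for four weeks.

The primary estimate will use days 10, 14 and 17 after infection, subject to a time course. A single four-week endpoint could understate editing. Although edits are permanent, cells with little editor activity may take over, lowering editing and separating replicates from about week three. Extra coverage cannot prevent such selection.

Two independent infections, at roughly 800 cells per construct, will also be sampled on days 3, 6, 21 and 27. Constructs must have at least 100 reads in every sample compared. We will plot mean editing at protospacer positions 4–8 and select consecutive harvests near the maximum where replicates and neighboring days correlate well. Later harvests will be excluded once editing or agreement falls, and retained if both hold. This check is necessary because the proposed window rests on limited evidence.

Within each replicate, editing per construct and position will equal summed edited reads divided by summed total reads over the selected days. We will examine correlations and mean squared differences before merging replicates, then divide by each construct's correctly paired guide-target fraction, measured early, to correct for recombination.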